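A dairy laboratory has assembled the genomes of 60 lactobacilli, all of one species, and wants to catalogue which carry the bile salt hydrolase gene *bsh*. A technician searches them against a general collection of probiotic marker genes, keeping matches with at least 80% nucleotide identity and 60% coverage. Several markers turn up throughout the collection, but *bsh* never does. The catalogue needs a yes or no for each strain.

Consider how a blank result is produced. Identity is matching positions divided by alignment length, and coverage is the fraction of the reference aligned. A hit requires identity ≥ 0.80 and coverage ≥ 0.60.

Genes diverge between species. If this species' version differs from the reference at a quarter of its positions, identity is 0.75, and even a perfect assembly fails. Strains sharing that version all fail together. Each other marker has its own reference, so its success says nothing about *bsh*.

This probably explains why ABRicate with VFDB at these cutoffs can miss every *ail* carrier in *Yersinia enterocolitica* while detecting other genes and *Y. pseudotuberculosis ail*. Whether *bsh* behaves similarly must be checked.

It follows that an informative control shares both the gene and the species:

1. Look up the reference's source species.
2. Most importantly, screen a known carrier of your species with unchanged settings. If it fails, the blanks mean "undetermined".
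3. Annotate the assemblies and align candidates to a same-species *bsh*, excluding related enzymes.
4. Score strains with cutoffs that separate known carriers from non-carriers.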